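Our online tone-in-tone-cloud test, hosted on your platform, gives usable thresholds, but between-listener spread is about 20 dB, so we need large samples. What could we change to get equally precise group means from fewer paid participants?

The biggest saving comes from testing every listener in every condition, in counterbalanced order, and analyzing the differences. Large, stable individual differences are normal in tone clouds, and they mostly cancel within a person. If your 20 dB is a standard deviation, a 2 dB standard error on a difference takes 400 people in two independent groups, but about 40 tested in both conditions if those correlate at 0.8.

If you must compare separate groups, run a short baseline before any manipulation and use it as a covariate. A correlation of 0.7 with the outcome roughly halves the sample. Don't adjust this way for existing groups whose baseline difference is what interests you.

If you need the absolute mean, reduce the spread itself. Add a headphone check such as Huggins pitch, express thresholds relative to the masker level, give 20 to 30 practice trials with feedback, and exclude on easy catch trials using a preset rule. A target reminder or wider protected band can also rein in the worst thresholds, but reduces the informational masking you're measuring.

If your cloud is sparse and broadband, confining it to about three octaves around the target, with the same protected band, may shrink the spread because the best listeners lose their easy segregation. This changes what you measure, and the saving is uncertain, so pilot both ranges in the same people, allowing for thresholds about 20 dB higher.

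To see whether longer sessions would pay, correlate two tracks per listener. Above about 0.8, extra tracks buy almost nothing, so shorten sessions and spend on people. Around 0.5, averaging four tracks rather than one cuts the required sample by nearly 40 percent.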